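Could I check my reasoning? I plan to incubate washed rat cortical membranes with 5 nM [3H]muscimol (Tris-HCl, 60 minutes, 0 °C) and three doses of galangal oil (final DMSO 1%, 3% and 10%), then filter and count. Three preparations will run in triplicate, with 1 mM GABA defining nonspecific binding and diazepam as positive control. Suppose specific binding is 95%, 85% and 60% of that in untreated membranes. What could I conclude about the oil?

At first sight this is dose-dependent inhibition, with the oil removing 5%, 15% and 40% of specific binding, which would suggest that something in it acts at the GABA site of GABAA receptors.

But the DMSO rises along with the oil, and your reference membranes contain neither. Could the solvent alone produce that curve? At 1% it is often tolerated, but 10% is roughly 1.4 M, enough to alter membrane packing, protein hydration and ligand affinity. A small loss at 3% and a substantial one at 10% would be quite believable without any oil. It would also push in the direction you are hoping to see.

Do the controls help? The 1 mM GABA removes nonspecific counts from the calculation, but solvent acting on the receptor would reduce the specific counts themselves. Three preparations would show that the loss is reproducible, whichever ingredient causes it. Diazepam doesn't settle it either, because it binds a separate site and, if anything, enhances agonist binding. Unlabelled muscimol or gabazine would be a suitable positive control for displacement.

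I would make the oil stocks so that every tube, including the reference and GABA blanks, has the same final DMSO, ideally 1% or less. If solubility prevents that, run oil-free tubes at 1%, 3% and 10% DMSO, each with its own blank, and express each dose against its matching vehicle. If 10% DMSO alone leaves about 60% of binding, the oil has added nothing detectable. If it leaves about 95%, most of the loss can be attributed to the oil.

As planned, you could conclude only that the oil and DMSO together reduce muscimol binding. The oil might account for all of that reduction, some of it or none.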